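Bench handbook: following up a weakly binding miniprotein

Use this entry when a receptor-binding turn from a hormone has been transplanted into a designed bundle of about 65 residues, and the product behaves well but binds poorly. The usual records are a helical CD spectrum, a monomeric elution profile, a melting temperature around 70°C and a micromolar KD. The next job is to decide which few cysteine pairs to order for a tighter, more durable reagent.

1. Mutate the hormone's receptor contacts that the graft lacks, and measure binding. This sets a fair affinity target.
2. Scan the entire bundle for interhelical pairs with Cβ atoms about 3.5–4.5 Å apart and χ3 near ±90°. Spare contact and motif-shaping residues, which binding requires.
3. **Include a scaffold-only pair connecting the far ends of the helices that enter and leave the motif.** It can improve affinity over tenfold and surpass nearby crosslinks. The likely reason is that heat-stable helices can still be misaligned, and moving their ends moves the motif.
4. Also order one pair near the graft junctions and one linking the motif to the remaining helix. Support for distant sites is narrow, so locations must be compared.
5. Remove disulfide-linked dimers, because they can mimic tighter binding.
6. Assay every variant with the parent, since none can be presumed neutral. Survey 5 nM to 50 µM, then use twofold dilutions around each KD, with extended dissociation.
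7. Choose by affinity and off-rate against the target, because melting temperature cannot establish binding geometry.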